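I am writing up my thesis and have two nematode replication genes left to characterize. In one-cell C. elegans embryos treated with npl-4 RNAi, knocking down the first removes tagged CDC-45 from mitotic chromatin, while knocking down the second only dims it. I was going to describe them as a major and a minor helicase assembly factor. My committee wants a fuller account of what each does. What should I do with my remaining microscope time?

Hold off on both labels. Either gene could encode an activator, because CMG that forms but fails to start can also be missing by mitosis. SLD-2 loss behaves this way. The reason is unsettled, so look directly at initiation.

Spend your first sessions on embryos with labeled GINS and histone, depleting each gene with npl-4 left alone. Prepare three comparisons: no treatment, dnsn-1 RNAi as an assembly block, and mcm-10 deletion as an activation delay.

Have the camera running by the close of meiosis II, centered on the maternal chromosomes near the polar body, and continue until they disperse. This is the essential step, and movies begun at pronuclear migration will miss it. Unwinding normally loosens these chromosomes quickly, so either defect holds them compact and makes bound GINS conspicuous.

Next, score decondensation time and GINS contrast against the nucleoplasm, with boundaries drawn from your comparisons. If condensation is prolonged and GINS stays on the chromosomes, suspect activation and verify that CDC-45 accompanies it. If condensation is prolonged and GINS never appears there, conclude that assembly failed, after confirming normal licensing and nuclear GINS. That outcome leaves a further activation role untested.

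Your second gene may be incompletely depleted or redundant. Address depletion with an endogenous GFP tag and GFP RNAi, checking that the signal vanishes. Reporters must then be mCherry, which needs validating on CDC-45. Address redundancy in mcm-10 deletion worms, where losing a backup activator should prolong condensation further without preventing CMG accumulation. Even after a clean first division, inspect segregation in AB.

Finally, back up any activation claim. Expect less incorporation from a brief EdU pulse, although that alone cannot distinguish the defects. A severe block should leave TIM-1 unrecruited and RPA foci sparse, with rnr-1 RNAi as your positive control for foci. See also whether removing CDC-45 or GINS abolishes your protein's chromatin binding, as it does for known activators. You may need to delay activation to catch that binding.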